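A labelled protein that is slow to disappear from trypanosomes is easily read as slowly transported. In some lines, however, radioactive labelling continues after the dilution meant to end it, possibly from an internal pool, and the new label hides early losses. A step intended to stop a process may leave enough running to distort the answer.

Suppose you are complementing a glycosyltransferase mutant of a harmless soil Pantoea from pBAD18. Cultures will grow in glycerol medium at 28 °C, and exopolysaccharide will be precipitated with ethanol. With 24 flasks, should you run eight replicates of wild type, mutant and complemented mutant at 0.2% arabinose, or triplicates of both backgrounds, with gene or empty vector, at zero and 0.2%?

The first design assumes that nothing happens until inducer is added. Yet withholding arabinose, like diluting label, only turns synthesis down, and many plasmid copies may together supply ample enzyme. Here the remainder is worth keeping, because it may give the only rescue you see.

For one putative Erwinia glycosyltransferase, leaky expression restores exopolysaccharide, whereas standard induction suppresses it to mutant levels and imitates failed complementation. The reason is unknown, and your gene may differ, so choose the second design, which tests for this.

1. Grow starters without arabinose, and keep glucose out of the assay medium because it represses the leak.
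2. Harvest at comparable growth phase, and divide polysaccharide by cell density.
3. Read the uninduced set first. Accept reproducible recovery towards the empty-vector wild type as complementation.
4. Compare the two induced wild-type strains. If the gene reduces yield or delays growth, do not reject it for failing at that dose.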